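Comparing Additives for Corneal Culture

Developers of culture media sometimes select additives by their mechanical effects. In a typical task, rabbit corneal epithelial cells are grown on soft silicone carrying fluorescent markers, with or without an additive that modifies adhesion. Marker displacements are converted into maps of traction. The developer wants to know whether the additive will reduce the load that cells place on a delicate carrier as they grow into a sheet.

One matched coverage cannot settle this. Control traction can fall nearly threefold during closure, so treated cells that never change may appear weaker beforehand and stronger afterwards. Test both media at about 80% and 100% coverage, adjusting seeding to equalize culture time. Using traction T over cell-covered area, calculate ln(T_additive / T_control) for each state, and estimate the difference with a confidence interval across independent experiments. Plot absolute traction against coverage to identify which group changes. Evidence for reversal is limited to kidney cells, so it must be tested in corneal cultures.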